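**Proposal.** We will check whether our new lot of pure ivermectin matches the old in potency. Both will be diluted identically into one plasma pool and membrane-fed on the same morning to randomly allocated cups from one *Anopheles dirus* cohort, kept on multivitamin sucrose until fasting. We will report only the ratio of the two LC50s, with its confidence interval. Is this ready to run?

**Review.** I paused over the artificial meal and enriched diet, since assay conditions can move a dose-response curve without troubling the controls. Plasma, inexplicably, makes ivermectin less lethal than whole blood does in *An. dirus*, and more lethal in *An. minimus*. Sustained vitamins also raise the *An. dirus* LC50 much more than a 48-hour course does. Both your values may well be high.

That would mislead anyone quoting them for whole blood or comparing species. You, however, are comparing one molecule with itself, in one meal and one cohort. Any shift applies to both lots and drops out of the ratio. Run it as written.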